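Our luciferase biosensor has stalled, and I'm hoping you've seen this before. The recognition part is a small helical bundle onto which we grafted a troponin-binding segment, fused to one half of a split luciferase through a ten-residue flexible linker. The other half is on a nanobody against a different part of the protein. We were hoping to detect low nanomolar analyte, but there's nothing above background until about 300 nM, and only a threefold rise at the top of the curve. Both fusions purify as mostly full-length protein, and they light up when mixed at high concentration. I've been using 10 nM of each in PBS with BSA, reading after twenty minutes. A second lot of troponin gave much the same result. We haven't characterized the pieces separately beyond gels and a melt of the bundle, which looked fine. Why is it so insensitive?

My best bet is that the grafted bundle binds troponin weakly, perhaps in the micromolar range. A good melt shows that the scaffold folds, but grafts often lose affinity through a distorted motif or missing contacts. With 10 nM of each fusion, a weak arm leaves very little analyte carrying both halves. Light at high concentration shows only that the luciferase fragments work.

Measure each fusion's binding to troponin by BLI or SPR before rebuilding anything, titrating to about 10 µM and including the original segment as a control. Then capture troponin with the nanobody and see whether the bundle still binds. For a quick test today, hold troponin at 30 nM and raise each fusion separately from 10 nM to 1 µM, with matching blanks. The arm that improves the troponin-dependent signal most is probably the weak one. If it is the bundle, check the graft's register and any scaffold clashes, then redesign or affinity-mature it toward 10 nM or better. One inexpensive option is a few single interhelical disulfides, some near the graft and one joining the far ends of the helices that carry it, since even a distant tie may correct splayed helices. A gain is not assured, so compare each oxidized monomer's binding with the parent's.

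The next possibility is that an epitope is unavailable, which a second lot would share. Check whether your binders recognize free troponin I or the complex, and whether either needs calcium, as troponin C-derived segments often do. If so, use Tris or HEPES saline with 2 mM calcium chloride, since calcium precipitates in PBS. Free troponin I also sticks and aggregates, so dilute it freshly in low-binding tubes.

If both arms bind tightly and simultaneously, suspect geometry or background. Try linkers of 20 to 30 residues and the opposite fusion termini. If the blank is far above substrate alone, lower the fusions to 1 nM or use a weaker-associating split pair such as LgBiT and SmBiT. A reading at an hour will also reveal slow equilibration.

Should the bundle prove hard to improve, the quickest route to a working sensor is to replace it with a second nanobody or an scFv from an established sandwich pair.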